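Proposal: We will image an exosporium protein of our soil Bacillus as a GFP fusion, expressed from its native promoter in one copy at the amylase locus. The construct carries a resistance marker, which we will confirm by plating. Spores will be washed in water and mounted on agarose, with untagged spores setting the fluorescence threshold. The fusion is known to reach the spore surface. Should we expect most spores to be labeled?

Review: Natural spore fluorescence is the obvious objection, but the untagged threshold deals with it.

I also paused over the use of an inherited marker to vouch for a finished structure. Such evidence flatters the outcome when later steps fail in individuals that passed the first test. This happens with fusions on replicating plasmids, where a substantial share of spores can be dark, for unknown reasons, although over 99% retain resistance.

The applicants' construct, however, sits in the chromosome in single copy. That is the arrangement in which these exosporium fusions label consistently. They can reasonably expect most spores to fluoresce, though more faintly than with a plasmid; the figure exceeds 90% in another Bacillus, and their own images will give the fraction for this one. I recommend that they prepare and image the spores as proposed.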